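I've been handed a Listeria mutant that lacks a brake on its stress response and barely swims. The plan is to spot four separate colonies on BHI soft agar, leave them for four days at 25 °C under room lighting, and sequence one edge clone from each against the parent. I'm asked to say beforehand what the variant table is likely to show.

What strikes me is that getting back to normal doesn't end this competition. Whenever better-than-normal also pays, a lineage can gain one mutation that fixes its problem and another that just suits the conditions. Both will look selected, because both are.

So I may see two layers. One would be assorted lesions that turn down stress signalling, perhaps with no gene appearing twice. The other would be changes that probably aid spreading, possibly all in one gene such as fliM. The evidence is too slight to promise this, but if it happens, sorting by hit count will put the likely suppressors at the bottom.

My forecast will say that a gene mutated in all four may be an adaptation to the agar, since a few days there can select mutations even in motile wild type. To make the table readable, I'll spot two wild-type colonies on the same medium, under the same light, for the same time, and sequence their purified edge clones and parent. That makes eight genomes. Genes newly hit in both backgrounds will count as probable assay adaptations. I'll arrange the rest by pathway, looking first for damaged activators of the stress response.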